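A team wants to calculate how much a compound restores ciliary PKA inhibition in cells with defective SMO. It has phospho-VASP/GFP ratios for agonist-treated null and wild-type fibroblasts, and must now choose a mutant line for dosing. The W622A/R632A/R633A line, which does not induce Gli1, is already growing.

Let M, T and W be the ratios for mutant, compound-treated mutant and wild type. Available improvement is M − W, so fractional rescue is (M − T)/(M − W).

Gli1 appears nowhere in this expression, and its absence cannot guarantee a usable denominator. The triple mutant can still suppress the reporter, making M − W nearly zero. Choose A635S, whose substrate-like design weakens suppression, and assess transcriptional rescue separately. Because laboratories report mixed outcomes, confirm that M exceeds W in your cells before dosing.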